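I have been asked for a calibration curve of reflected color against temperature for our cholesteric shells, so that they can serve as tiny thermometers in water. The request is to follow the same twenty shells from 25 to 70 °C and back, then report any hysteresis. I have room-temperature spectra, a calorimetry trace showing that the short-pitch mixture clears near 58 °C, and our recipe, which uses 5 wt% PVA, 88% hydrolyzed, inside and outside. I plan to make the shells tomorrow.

The return curve needs shells that still exist, and 70 °C is well past clearing. I would normally keep the 88% PVA for its surface activity, but shells made with it can look fine all the way up, then burst within seconds of turning cholesteric again. Longer chains won't save them. The degree of hydrolysis has to change.

First I'll measure the clearing onset, Tc, on this batch and ask whether the thermometers must ever exceed it.

If so, I'll put 5 wt% of at least 98% hydrolyzed PVA in both aqueous phases, dissolving it at 90–95 °C. I prefer 99+% at 85–124 kg/mol because it keeps anchoring tangential right up to clearing. The 98% grade at 13–23 kg/mol allows a few focal conic domains on the thin side, while our usual grade starts changing anchoring about 1.5 K below Tc. Either could disturb my last color readings.

Next comes a pilot, since the evidence for survival is qualitative, covers one family of mixtures and doesn't establish repeated cycling. I'll count a small sample, run the whole program, approach Tc at about 0.3 K/min, and recount after each cycle. The camera must be running before cooling begins. Birefringence rising evenly would reassure me, whereas isolated bright islands would warn of rupture. If shells burst, I'll check the grade and go higher if possible before touching the ramp.

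Even survivors will return with an irregular fan texture whose randomly oriented helices reorganize very slowly. I could easily mistake that for hysteresis in the pitch. So the calibration shells must be produced, annealed and measured in both directions without ever clearing.

I'll propose a curve that stops safely below Tc, plus a separate sample in 99+% PVA to show what a trip to 70 °C does to the reading.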